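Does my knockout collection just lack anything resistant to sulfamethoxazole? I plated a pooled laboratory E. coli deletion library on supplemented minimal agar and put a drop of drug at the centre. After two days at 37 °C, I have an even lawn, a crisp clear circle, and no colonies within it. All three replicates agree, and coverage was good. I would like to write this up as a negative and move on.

It is too early to call. Two days suits other drug classes, but sulfonamide-resistant mutants can remain partly inhibited and need about a week to show. Your lawn grew where drug was scarce, and your replicates were all read equally early, so neither is reassuring.

Record today as inconclusive. Keep incubating, with parent-only plates given the same duration to reveal background, and score on day seven. That is a working endpoint, as the minimum wait is unknown. A zone still empty then means only that you detected no resistance under these conditions.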